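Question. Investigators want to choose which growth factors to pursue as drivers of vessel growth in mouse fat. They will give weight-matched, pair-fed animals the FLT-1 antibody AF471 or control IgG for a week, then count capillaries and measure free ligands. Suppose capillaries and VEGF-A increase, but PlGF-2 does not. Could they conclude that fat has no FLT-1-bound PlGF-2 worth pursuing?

Model answer. Differences in food intake could affect fat vascularity, but pair-feeding covers that.

More important, a candidate is being rejected for not responding to a manipulation that may never have reached it. When several molecules are held by the same partner, freeing one says little about the rest, and any that remain held get no chance to show what they do.

The rise in VEGF-A vouches only for VEGF-A. Indeed, on recombinant FLT-1 fixed to a plate, AF471 releases that ligand and leaves PlGF-2 behind. This is unexplained and unconfirmed in tissue, but the investigators risk discarding a real reserve with a real function.

They could not draw that conclusion, since neutralizing antibodies can release selectively even where binding sites overlap. They should first assemble PlGF-2 complexes on immobilized FLT-1, then challenge them for about six hours with AF471 or isotype, at constant ligand and tissue-relevant antibody concentrations. If retained PlGF-2 does not decline, they should keep it on their list and test it using receptor depletion or a displacer validated for that ligand.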